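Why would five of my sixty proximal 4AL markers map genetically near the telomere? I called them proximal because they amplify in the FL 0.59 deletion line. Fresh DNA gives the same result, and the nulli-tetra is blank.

They probably are distal. The FL 0.59 line, 4AL-13, retains a small subtelomeric piece of 4AL, so markers there look proximal even with fresh DNA. Truly proximal markers must also amplify in less deleted lines. Run the five on at least two, including one broken just beyond 0.59, plus ditelo 4AS if available, and BLAST them against Chinese Spring.

1. Distal hits and no product in the less deleted lines confirm the fragment. Re-bin them using the remaining 4AL lines, ordered by marker pattern, since published fraction lengths can mislead.
2. Two hits on 4A suggest duplication, with a distal copy segregating and a retained copy amplifying. The nulli-tetra removes both, so design copy-specific primers.
3. Single proximal hits suggest a mapping error, because software pushes poorly scored markers to the ends. Check the calls and remap. If linkage to distal anchors stays tight, consider a rearrangement in your parents.

The other 55 can stand where the genetic map agrees. Test any unmapped ones the same way.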